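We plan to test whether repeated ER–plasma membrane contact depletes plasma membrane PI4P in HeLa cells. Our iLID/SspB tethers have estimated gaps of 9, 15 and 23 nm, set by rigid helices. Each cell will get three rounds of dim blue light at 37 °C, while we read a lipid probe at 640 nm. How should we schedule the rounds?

Accidental activation by the imaging laser is the usual concern, but iLID does not respond to 640 nm.

I would look instead at the fact that you are joining two surfaces with links of different reach. Longer links can probably find partners over a broader patch, and a patch held at many points can outlast any one bond. The switch alone then cannot tell you how long to wait.

In your system, longer rigid spacers make contacts form faster, grow larger, dissolve more slowly and settle further above baseline. You might expect the short tether to hold longest by concentrating its partners, but an interval chosen on that basis would send the 23 nm cells into round two with contacts still present. You could then credit gap width with lipid loss caused by longer contact.

Set the schedule from a single-pulse pilot of each construct, at matched expression and illumination. Segment the plasma membrane partner's channel, imaged with non-activating light, and follow contact area fraction. Fit the decline as an exponential with a free plateau, recording long enough to see whether that plateau is stable. Even without a spacer, the recovery half-time is around six minutes, so think in tens of minutes. Take the common interval from the slowest construct and confirm baseline before every pulse. If the 23 nm tether does not get there within your session, compare first pulses only.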